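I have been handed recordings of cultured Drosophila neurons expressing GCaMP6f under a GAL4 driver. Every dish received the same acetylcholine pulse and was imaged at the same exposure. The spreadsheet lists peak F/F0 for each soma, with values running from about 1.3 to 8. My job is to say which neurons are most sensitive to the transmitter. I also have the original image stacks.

Before ranking anything, I need the resting brightness that the spreadsheet divided away. A soma's baseline includes its own autofluorescence, A, alongside indicator light, G. A true fold change R then appears as 1 + (R − 1) × G/(G + A). A neuron with very little GCaMP could respond fully and still land at the bottom of my ranking.

I will recover background-subtracted baselines and plot the peaks against them. Then I will compare rise time, half-width, noise and bleaching. Faint, noisy somata with ordinary timing would point to weak expression. Bright somata with small ratios would suggest high resting calcium, while matching baselines or altered timing would justify pursuing physiology.

If the low values belong to faint cells, I will group by baseline, give separate counts, amplitudes and kinetics, and avoid calling those cells insensitive.

Barely fluorescent mouse chromaffin cells can give severalfold smaller ratios, but autofluorescence is an unproven explanation, and flies need their own check. I will request GFP staining and a dish without the reporter to estimate A.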